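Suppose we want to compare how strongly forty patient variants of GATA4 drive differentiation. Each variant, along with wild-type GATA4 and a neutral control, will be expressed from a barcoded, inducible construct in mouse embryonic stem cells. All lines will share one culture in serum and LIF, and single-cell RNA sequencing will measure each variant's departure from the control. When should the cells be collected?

Begin with how cells reach the sequencer. A line starting with N cells and growing at net rate r has N × exp(rt) cells at time t. Its abundance relative to the control therefore changes by exp(−dt), where d is the control's net rate minus its own.

In these cultures, potent factors often lower net growth and raise death, whereas weak ones barely affect either. So d should be near zero for an inactive variant and can be substantial for an active one. A line that drops to half its relative abundance each day would retain a half on day 1 but only a thirty-second on day 5.

A score's sampling error varies roughly as one over the square root of cell number. Waiting can thus leave the most active variants the worst measured, or absent.

Many potent factors have already shifted the transcriptome by 24 hours, when exp(−dt) has done little damage. Make that the main harvest, and score each variant's distance from control, with its cell count alongside. Add a 72-hour sample for slower variants, and retest individually any early hit that disappears.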